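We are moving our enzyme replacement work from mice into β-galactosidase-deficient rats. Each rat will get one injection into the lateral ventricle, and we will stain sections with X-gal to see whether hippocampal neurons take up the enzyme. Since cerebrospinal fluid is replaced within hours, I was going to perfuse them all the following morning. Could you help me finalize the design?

Neuronal staining lags well behind cerebrospinal fluid turnover. In mice, expect mostly perivascular signal throughout the first day and positive hippocampal neurons only at about two days, so next-morning perfusion risks a false negative.

That timing has limited support and may differ in rats. Run a pilot at 48, 72 and 96 hours, scoring neurons separately from vessels against untreated deficient controls. Schedule the main cohort for a time when neurons stain clearly. If only vessels are blue, extend the interval before concluding that delivery failed.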